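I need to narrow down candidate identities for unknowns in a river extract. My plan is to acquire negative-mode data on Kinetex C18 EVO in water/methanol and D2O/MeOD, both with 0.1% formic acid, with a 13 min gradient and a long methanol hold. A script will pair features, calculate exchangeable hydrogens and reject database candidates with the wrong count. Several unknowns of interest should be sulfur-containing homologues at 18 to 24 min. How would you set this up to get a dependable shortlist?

The usual script looks for each partner at its ordinary retention time, which can fail badly for your late homologues. In this system, long-tailed anionic surfactants from the hold can elute as much as about 10 min earlier in D2O/MeOD, as taller, sharper peaks near the gradient's end. The script would then find nothing, or pair an unrelated ion and reject the correct candidate. Settle the pairing before filtering.

1. Before acquiring samples, run dodecylbenzenesulfonate and a late neutral compound in both eluents, in unscheduled full scan with a long hold. Extract their predicted masses from start to finish and measure how far each moves. Repeat this whenever the MeOD lot changes.

2. Pair features inside the gradient using a 0.4 min window, since they typically move a few tenths of a minute at most. Review failures by hand.

3. If the surfactant standard advances, try acquiring and matching every late feature from 11 min to beyond its ordinary time, looking at 13 to 16 min first. This range has not been validated, so let your standards refine it. Keep the later end, because some compounds early in the hold do not move.

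4. Search by accurate mass and follow each homologous series, using the 14.016 spacing between members to support the assignments. Allow for unchanged masses: an acid with one exchangeable hydrogen loses its only deuterium on ionization.

5. For each confirmed pair of singly charged, deprotonated ions, calculate the count as 1 + (m/z increase ÷ 1.0063). An unchanged mass means one exchangeable hydrogen, and an increase of 1.0063 means two.

Apply the candidate filter only to confirmed pairs. For any late feature still lacking a partner, search back into the last part of the gradient, and retain all its candidates until you have a match.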